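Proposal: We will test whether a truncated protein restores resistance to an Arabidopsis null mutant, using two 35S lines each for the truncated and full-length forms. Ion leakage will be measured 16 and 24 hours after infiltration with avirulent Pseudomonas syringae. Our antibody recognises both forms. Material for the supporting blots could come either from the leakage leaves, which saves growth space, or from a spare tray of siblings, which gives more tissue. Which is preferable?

Review: The spare tray would certify the lines under conditions different from those in which they must work. Protein abundance reflects both synthesis and turnover, and a challenge can disturb either, so unchallenged material may be a poor witness.

In Pseudomonas-infiltrated leaves, 35S output can drop, remain steady or climb within about a day. Findings conflict between labs, even with the same plant and strain, and the reason is unknown. Should your truncated protein become scarce, a strong band from the siblings would persuade you that a failed rescue proves the missing domain essential, when there may simply have been too little protein.

Use the leakage leaves, because expression needs verifying where and when rescue is scored. At both 16 and 24 hours, divide each leaf between the assays. Add an untreated baseline and time-matched mocks for every line and for wild type. Measure transcript as well as protein, using references shown to be stable during infection. For each line, divide the infected level by its mock level to see what is retained, and by the infected wild-type level to see how the supply compares with normal. A reduced amount can still complement, so a decline wouldn't undo a successful rescue. If rescue fails and the protein has fallen, report that line as inconclusive.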